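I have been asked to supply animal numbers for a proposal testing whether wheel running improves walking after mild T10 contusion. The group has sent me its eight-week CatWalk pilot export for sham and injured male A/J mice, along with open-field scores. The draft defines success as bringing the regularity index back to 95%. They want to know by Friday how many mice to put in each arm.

The strain is what catches my eye. Uninjured A/J mice can sit near 50% regularity, so the draft asks exercise to produce a gait these animals never had. Mild injury may barely shift that index, and I cannot power a rescue without a deficit to rescue. Print position has the same weakness.

I will therefore fix the endpoint before counting mice. Girdle support becomes primary: 100 × time on the forepaws alone or hindpaws alone / time analyzed. Four-paw support comes second.

From the export, I will average at least three clean crossings per mouse and estimate the SD and the gap between sham and injured groups. I will check that the gap survives speed adjustment and fits the open-field scores. The evidence favoring this endpoint is thin, so that local check matters.

Each arm then needs about 16 × (SD/difference)² mice for 80% power at two-sided α = 0.05. Here the difference is the expected benefit of running. Closing half the gap takes four times as many mice as closing all of it. Success will mean movement toward concurrent A/J shams.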